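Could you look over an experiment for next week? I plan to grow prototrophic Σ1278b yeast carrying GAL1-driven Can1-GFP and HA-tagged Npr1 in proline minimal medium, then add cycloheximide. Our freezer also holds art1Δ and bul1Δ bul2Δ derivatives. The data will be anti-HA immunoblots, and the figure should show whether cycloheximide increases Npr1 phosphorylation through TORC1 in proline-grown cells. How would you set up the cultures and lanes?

The bands on your blot will move because phosphorylation slows Npr1 in the gel. On proline, TORC1 activity is low and Npr1 runs relatively fast. Stimulating TORC1 increases its phosphorylation and shifts it upward.

Proline becomes a problem when the aim is to identify the adaptors behind cycloheximide-induced Can1 endocytosis. That response needs Bul1/2 on ammonium without Can1 substrates, whereas limited evidence suggests that it needs neither Bul1/2 nor Art1 on proline. Your figure concerns Npr1 phosphorylation in proline-grown cells and assigns no adaptor, so your medium is the right one.

1. Grow the wild-type tagged strain to exponential phase at 29 °C in your proline medium. The deletion strains can stay in the freezer.
2. Take a starting sample and divide the remainder among three flasks, keeping the carbon source the same throughout.
3. Leave the first flask without drug, and add 50 µg/mL cycloheximide to the other two.
4. After 15 minutes, add 200 ng/mL rapamycin to the third flask, and give the others the same volume of its solvent.
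5. Harvest all three together, for example 30 minutes later. Prepare extracts promptly under denaturing conditions to preserve phosphorylation.
6. Run equal amounts in adjacent lanes, far enough to separate the Npr1 forms, and probe for HA.
7. Repeat with independent cultures, comparing band positions within each gel.

Expect Npr1 to migrate more slowly after cycloheximide, and expect rapamycin to suppress that shift. The rapamycin lane is what connects the change to TORC1, so include it on every gel. Go ahead on proline, and report a rapamycin-sensitive shift as TORC1 stimulation by cycloheximide in those cells.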